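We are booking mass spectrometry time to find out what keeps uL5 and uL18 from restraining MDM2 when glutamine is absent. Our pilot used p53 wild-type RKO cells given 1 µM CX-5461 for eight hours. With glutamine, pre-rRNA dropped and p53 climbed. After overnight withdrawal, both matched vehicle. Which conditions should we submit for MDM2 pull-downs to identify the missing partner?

The telling detail is that pre-rRNA never dropped in your deprived cells. Pull-downs at that dose would compare stressed cells with apparently unstressed ones, and you could mistake the difference for a missing partner. Glutamine withdrawal can make 1 µM ineffective while uL5/uL18 production carries on, whereas roughly 10 µM can recover both readouts.

Postpone the booking and titrate. After 16 hours with or without 4 mM glutamine, apply vehicle, 1, 3 and 10 µM for 8 hours. Measure p53 and 5′ external transcribed spacer RNA against each medium's vehicle, with an MDM2 inhibitor as the p53 control. Confirm inhibition by nascent RNA labelling. Evidence for rescue is narrow, so verify it in your cells.

If a dose changes both readouts, use the lowest such dose, with matched vehicles, for any pull-downs. Check γH2AX, uL5/uL18 dependence and separately titrated BMH-21 first, since topoisomerase II effects can also raise p53. A search for a downstream defect is justified only if pre-rRNA falls while p53 stays flat.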